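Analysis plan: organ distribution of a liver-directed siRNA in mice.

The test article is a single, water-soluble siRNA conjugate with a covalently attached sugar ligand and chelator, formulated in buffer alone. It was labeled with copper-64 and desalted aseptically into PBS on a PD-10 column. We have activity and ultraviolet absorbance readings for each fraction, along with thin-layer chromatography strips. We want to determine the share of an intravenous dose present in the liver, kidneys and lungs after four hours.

Dosing will be based directly on the desalted pool. That choice would be unsafe for nanoparticles held together by attraction between siRNA and a polycation. Desalting those into PBS can create micron-sized aggregates that may lodge in the lungs, so they need a 0.22 µm filtration before their dose is determined. Our article is a dissolved covalent molecule with no polycation carrier. There are no electrostatic complexes to clump, and no aggregate removal step is planned.

The work will proceed as follows.

1. We will combine the early fractions in which radioactivity and absorbance at 260 nm peak together, leaving out the later fractions that contain small molecules.
2. We will confirm by thin-layer chromatography that the pool meets our radiochemical purity specification. The facility's normal sterility requirements apply.
3. We will obtain the pool's siRNA concentration from its absorbance and record its activity per milliliter with the time of measurement.
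4. Each injection volume will equal the dose per kilogram multiplied by body mass and divided by pool concentration. It must fall within the approved limit and supply enough activity for counting.
5. Injected activity will be the full syringe reading minus the residue in the syringe and at the injection site, all corrected for decay to a common time.
6. At four hours, we will collect and weigh blood and organs, then count them beside a standard made from the pool. Counts will be corrected for background and decay.
7. Uptake will equal 100 × organ activity ÷ injected activity. We will report it per organ and per gram, giving individual values, means and standard deviations.

Lung activity will be interpreted in the ordinary way, as tracer in the tissue and its residual blood.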